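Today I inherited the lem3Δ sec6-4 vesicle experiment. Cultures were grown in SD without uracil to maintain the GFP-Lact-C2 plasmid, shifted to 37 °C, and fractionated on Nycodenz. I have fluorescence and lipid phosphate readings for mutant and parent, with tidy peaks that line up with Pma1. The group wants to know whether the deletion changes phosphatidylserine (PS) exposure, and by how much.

The natural first move is to divide the mutant's fluorescence per phosphate by the parent's. But both numbers include signal unrelated to PS, and in SD that could be about two-thirds of the parental value. At that level, a dip of 10% would represent a loss of about 30%, and a dip of a third would mean essentially everything.

I can't just plug in two-thirds, which is a rough figure with little behind it. Nor can I use a background from YPD cultures. I'll put the plasmid into sec6-4 cho1Δ to get PS-free vesicles, then rerun all three strains in our dropout medium plus 1 mM ethanolamine.

For each independent preparation, I'll use the normalized peak readings to compute (lem3Δ − cho1Δ) / (parent − cho1Δ). I'll show the spread and test lem3Δ against both references, first checking that they are distinguishable.

My write-up should state that I assumed identical backgrounds and a linear probe response. If exposure falls, I'll need total vesicle PS to separate poorer supply from poorer flipping.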